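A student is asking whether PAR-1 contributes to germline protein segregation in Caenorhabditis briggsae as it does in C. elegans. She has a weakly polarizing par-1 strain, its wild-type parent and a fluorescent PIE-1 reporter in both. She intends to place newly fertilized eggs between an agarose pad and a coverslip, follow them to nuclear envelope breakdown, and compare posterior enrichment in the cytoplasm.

An asymmetry measured under a coverslip can reflect compression as well as genotype, because weakly polarizing zygotes may be disturbed by pressure while their polarity is forming.

**1. Why is an identically mounted parent strain an insufficient control?**

Wild type may tolerate pressure that unsettles the mutant. An artifact confined to one strain would look like part of its phenotype.

**2. Which embryos should she use?**

She should use those that polarized in the mother. Immediately after mounting, and before seeing fluorescence, she should identify zygotes already at maternal pronuclear migration or beyond, but not past envelope breakdown. Counting two pronuclei does not establish this. In both strains, she must discard younger and uncertain cases, since aging them on the slide causes the very exposure she is avoiding.

**3. How can she tell whether this matters in her species?**

The precaution derives from one C. elegans mutant and may not transfer. She should mount separate early and late groups, measure both at breakdown, and compare the mean and variability of their enrichment.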